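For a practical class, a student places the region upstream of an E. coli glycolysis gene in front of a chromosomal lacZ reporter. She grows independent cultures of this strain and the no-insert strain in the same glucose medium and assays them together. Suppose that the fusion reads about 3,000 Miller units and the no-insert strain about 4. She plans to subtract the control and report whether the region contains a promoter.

**1. How do these readings arise?**

Each reflects enzyme made from background transcription plus any transcription starting within an insert. The insert itself can shift that background.

**2. When would subtracting the no-insert value mislead?**

It can mislead when the fusion reads within a few-fold of the control. A lowered background can then hide a weak promoter, so the baseline must be the same fragment with its −10 elements inactivated.

**3. Does she need that baseline?**

No. Her signal is hundreds of times the control, so a shift of a few units changes nothing. She should subtract as planned and report an active promoter.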